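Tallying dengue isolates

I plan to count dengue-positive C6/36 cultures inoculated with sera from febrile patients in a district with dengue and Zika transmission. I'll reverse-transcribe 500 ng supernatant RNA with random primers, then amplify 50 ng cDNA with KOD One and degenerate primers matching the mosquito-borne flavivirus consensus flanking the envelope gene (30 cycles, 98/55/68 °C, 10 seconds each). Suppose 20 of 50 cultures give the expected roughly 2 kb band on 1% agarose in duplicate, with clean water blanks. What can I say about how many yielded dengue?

I'm thinking about where this sort of PCR works best. Consensus primers suit recovering a gene from an already identified virus stock, or screening ahead of sequencing. Reading the band as dengue assumes that no other matching flavivirus is present, and these sera don't offer that assurance. Zika circulates locally, grows in C6/36 cells and has an envelope gene of almost the same length, so its product would look the same on 1% agarose. Even one Zika isolate would change my count, and there could be many. Duplicates and clean water blanks would not reveal this.

Could mosquito-cell nucleic acid give the band? Some will be in the supernatant, but a reproducible product of the right size is much less likely, and 30 negative cultures argue against a general cell background. An uninoculated culture would check that.

I can say that 20 of 50 cultures (40%) are presumptively flavivirus-positive, but the dengue share could be anywhere from none to all 20. To count dengue, I would sequence the amplicons or run dengue-specific and Zika-specific RT-PCRs, which would also pick up mixed infections more reliably.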